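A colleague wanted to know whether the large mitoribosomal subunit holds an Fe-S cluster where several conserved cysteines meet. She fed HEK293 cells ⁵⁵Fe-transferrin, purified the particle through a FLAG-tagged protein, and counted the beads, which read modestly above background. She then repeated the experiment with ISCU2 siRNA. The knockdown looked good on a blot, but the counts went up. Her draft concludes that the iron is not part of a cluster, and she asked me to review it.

Counts like these can arise because cells lacking ISCU2 act iron-starved, import extra iron, and store it in mitochondria, probably as aggregates that sediment with beads. If the real signal is three times background, tripled background hides its complete loss. Her conclusion therefore does not follow, and subtracting a knockdown-matched blank is not a validated repair.

I recommended depleting the proteins that supply the cysteines, covering every candidate site, because this can remove the signal without disturbing cellular iron. Her tag must sit on a non-ligating protein, and an unrelated mitochondrial FLAG protein should define background. She should first confirm that lysate ⁵⁵Fe per milligram is similar across conditions, then divide bead counts by input protein. A fall toward background supports specific iron binding, provided blots show that bait and partners are still recovered. Cluster type would need structural or spectroscopic evidence.

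Laboratories differ on whether this rise occurs, so I also asked her to measure lysate iron and control-bead counts with and without ISCU2 siRNA.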